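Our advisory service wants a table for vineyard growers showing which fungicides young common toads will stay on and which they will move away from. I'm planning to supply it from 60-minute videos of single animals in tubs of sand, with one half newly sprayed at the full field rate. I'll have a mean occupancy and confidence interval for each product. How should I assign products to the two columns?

First-hour occupancy sits near 50% even for formulations these toads clearly avoid over a day, so your videos could put products in the wrong column. Their confidence intervals say nothing about later hours.

Extend recording to 24 hours, with infrared for darkness. Scoring every 15 or 60 minutes gives nearly the same means, although marginal effects may lose significance. Test individual occupancies against 50% with a Wilcoxon signed-rank test, controlling the false discovery rate. Build the table from those results, under the headings "avoided on sand" and "no avoidance detected on sand over 24 hours".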